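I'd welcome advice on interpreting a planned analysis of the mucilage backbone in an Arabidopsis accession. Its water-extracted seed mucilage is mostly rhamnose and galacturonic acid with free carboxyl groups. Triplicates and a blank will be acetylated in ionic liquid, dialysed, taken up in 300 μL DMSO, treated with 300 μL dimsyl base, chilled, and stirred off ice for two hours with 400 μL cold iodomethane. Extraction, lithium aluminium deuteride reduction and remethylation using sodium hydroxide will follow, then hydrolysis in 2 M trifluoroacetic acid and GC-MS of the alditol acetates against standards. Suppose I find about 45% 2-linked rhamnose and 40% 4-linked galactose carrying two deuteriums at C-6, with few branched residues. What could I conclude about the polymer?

You could conclude that the polymer is very likely largely unbranched rhamnogalacturonan I. The two deuteriums mark a reduced carboxyl group, so that galactose represents 4-linked galacturonic acid. Its near 1:1 ratio with 2-linked rhamnose fits the alternating backbone, and the few branch points mean few side chains.

Dimsyl could destroy uronic acids by β-elimination, but that chiefly affects esters. Yours meet the base as resistant carboxylates, become esterified as iodomethane quenches it, and are reduced before the sodium hydroxide step. Extensive destruction would also leave galacturonic acid well below rhamnose, whereas 40% against 45% is within ordinary recovery differences for this method.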